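# Expand reset and capacitated female human stem cells in E8

In female human pluripotent stem cell cultures with eroded X inactivation, naïve resetting and about ten days of capacitation restore the inactive X marks in about nine in ten cells. Expanding them in XAF (XAV939, Activin A and FGF2) can seem safest because it continues Wnt inhibition, but cultures lose these marks faster in XAF than in E8. Expect about a quarter of cells to be eroded by three weeks in XAF, against a tenth in E8. By seven weeks, bulk XIST expression disappears in XAF but holds near its three-week level in E8. Use E8.

The cause is unknown. The media differ in many components, so XAV939 cannot be singled out. XAF might speed erosion or favor cells that already lack an inactive X, and E8 is the better choice either way.

1. After capacitation, collect baseline RNA and fixed coverslips, and bank cells.
2. Feed daily with E8. Geltrex, 5% oxygen and passaging with 0.5 mM EDTA or TrypLE, followed by 10 µM ROCK inhibitor for 24 hours, are workable but not shown to reduce erosion.
3. Track XIST by quantitative PCR every few passages. Naïve cells also express it, so expression alone does not prove inactivation.
4. At baseline, three weeks and harvest, combine H3K27me3 immunostaining with RNA-FISH for XIST and XACT.
5. Harvest early. If erosion rises, try banked cells first, checking their marks after thawing.

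Score erosion by loss of both the XIST cloud and the H3K27me3 domain. Do not reject cells for XACT alone, because it can persist on an X carrying both marks. Bulk XACT also looks like a poor guide, since it differs little between eroded and freshly capacitated cultures. For dosage studies, confirm gene silencing by nascent RNA-FISH or single-cell allelic expression, and do not assume that inactivation is random.

The restoration and E8's advantage hold in chemically reset H9-EOS cells, where the advantage lasts at least three weeks by cell scoring and seven by bulk XIST. Do not count on permanent protection, since conventional cultures in E8 can be almost entirely eroded. XAF remains an option when X inactivation does not matter.

With another line or resetting method, start in E8 and keep a small XAF culture from the same batch, using the same passaging reagent. Compare XIST and H3K27me3 with baseline at three and seven weeks before relying on long expansion.

By default, expand in E8, harvest early and judge erosion by XIST and H3K27me3 together.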